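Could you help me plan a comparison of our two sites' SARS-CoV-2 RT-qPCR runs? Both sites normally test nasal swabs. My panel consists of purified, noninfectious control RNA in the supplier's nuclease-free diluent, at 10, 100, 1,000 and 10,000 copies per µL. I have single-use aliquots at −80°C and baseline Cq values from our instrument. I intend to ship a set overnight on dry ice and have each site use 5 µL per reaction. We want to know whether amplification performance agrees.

A hasty plan would treat these aliquots like patient swabs and add a protective enzyme, which could create the very difference between sites that you are looking for. Any protease surviving into the reaction can attack the reverse transcriptase and polymerase.

Filling tubes in advance with proteinase K in water is useful when swabs travel unrefrigerated with nasal RNases and possibly live virus. Your panel is purified RNA in clean diluent. It contains no nasal fluid to digest and nothing to inactivate, so your ordinary frozen shipment is right.

1. Assign aliquots from the same preparation to both sites, and include tubes of diluent alone as blanks.
2. Pack enough dry ice to cover a delayed delivery. Ask the recipient to confirm that some remains and to move the tubes to −80°C.
3. Agree on the reagent lot, reaction volume, cycling program and rule for setting thresholds.
4. At each site, thaw the aliquots once on ice, mix gently and spin briefly. Use RNase-free tips and tubes.
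5. Run 5 µL of each level in triplicate, along with the blanks. Repeat on three days with new aliquots.
6. Plot Cq against log10 copies per reaction. Calculate efficiency as 10^(−1/slope) − 1, for which a slope near −3.32 corresponds to 100%.
7. Compare efficiency, replicate scatter and detection of the lowest level against limits agreed beforehand. A constant Cq offset can come from instruments or thresholds, so do not assume that it means RNA was lost.

This will tell you whether reverse transcription and amplification agree between sites. It will not assess swab transport or extraction, since clean RNA cannot show what nasal fluid does to a specimen.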